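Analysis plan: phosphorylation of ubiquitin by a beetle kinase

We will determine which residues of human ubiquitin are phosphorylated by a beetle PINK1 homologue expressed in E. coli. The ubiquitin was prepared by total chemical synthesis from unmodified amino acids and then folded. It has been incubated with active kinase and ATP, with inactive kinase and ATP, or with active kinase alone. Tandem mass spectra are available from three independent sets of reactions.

Sites will be assigned by the standard search. A substrate purified from E. coli can already carry phosphate from bacterial kinases, which would call for a baseline map of that batch. This ubiquitin was chemically synthesised, so no such correction is needed.

We will allow phosphorylation on serine, threonine and tyrosine and exclude peptides from the kinase itself. Confidently localised ubiquitin sites will be credited to the enzyme if they recur across replicates and require ATP and active kinase. Regions without coverage will be reported as undetermined.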